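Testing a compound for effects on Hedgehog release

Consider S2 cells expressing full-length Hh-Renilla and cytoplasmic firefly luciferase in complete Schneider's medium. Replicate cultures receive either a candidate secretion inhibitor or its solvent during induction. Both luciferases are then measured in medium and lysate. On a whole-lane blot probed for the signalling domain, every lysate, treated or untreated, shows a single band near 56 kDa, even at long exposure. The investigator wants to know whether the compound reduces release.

Calculate the secretion ratio for each culture, R = medium Renilla activity/lysate Renilla activity, and compare treated cultures directly with solvent controls. Dividing by the lysate signal helps separate reduced release from reduced production, which medium readings alone cannot do.

This ratio can mislead when much of the cellular reporter is uncleaved. Hedgehog needs cholesterol for self-cleavage, and insect cells, which cannot synthesise sterols, may obtain too little from serum to process an overexpressed protein. Precursor then collects in the endoplasmic reticulum and depresses R. Such cultures need added cholesterol before and during expression.

Here, the blot shows only the processed fusion at 56 kDa, with no precursor near 80 kDa in either condition. The processed fraction, f = processed/(processed + precursor), is effectively 1, so the adjusted ratio R/f equals R. The medium is supplying enough cholesterol, and the standard analysis applies.

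1. Subtract medium and lysis buffer blanks from the corresponding readings, and confirm that the signals lie within the linear range of the luminometer.

2. Convert each reading to total activity, allowing for the volume sampled, and form R.

3. Examine firefly activity. Loss from the lysate can indicate poor cell health, and its appearance in the medium indicates leakage. Ratios from damaged cultures should not be read as secretion.

4. Divide the treated R by the solvent R within each experiment. Summarise this value across independent experiments with a confidence interval.

5. Add the compound to a sample of control conditioned medium and read it again, to exclude direct inhibition of Renilla luciferase.

A relative ratio consistently below 1, with healthy cells and no assay interference, supports reduced release of mature Hedgehog. It does not identify which transport or release step is affected. Report the ratios together with the blot and the culture conditions.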